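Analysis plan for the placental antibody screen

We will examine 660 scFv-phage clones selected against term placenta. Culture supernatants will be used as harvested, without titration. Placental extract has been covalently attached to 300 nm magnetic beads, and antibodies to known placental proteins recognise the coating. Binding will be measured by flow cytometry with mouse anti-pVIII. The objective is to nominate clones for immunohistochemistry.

A single threshold requires background that changes little with titre. Washing before the primary antibody can undermine this, since nonspecifically retained phage make productive clones appear positive. Free phage will therefore remain during primary staining, where they are thought to absorb excess antibody.

Because this approach rests on one system, a pilot will compare both staining orders using scFv-free phage from 10^8 to 10^10/mL and, if available, a known binder. The flatter, less variable background will decide the workflow. Any increase in antibody concentration will require another pilot.

Subject to that check, 100 µL of supernatant will be incubated with 40 µL of beads (about 200 ng protein) overnight at 4°C. With no intervening spin or wash, anti-pVIII will be added at 1 µg/mL for one hour of shaking at room temperature. Beads will then be pelleted, washed once in PBS and stained with fluorescent secondary at about 4 µg/mL.

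Each score will be the geometric mean of 10,000 events divided by the control series average. Clones reaching two, an arbitrary cutoff, will be titred, sequenced and tested on sections.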